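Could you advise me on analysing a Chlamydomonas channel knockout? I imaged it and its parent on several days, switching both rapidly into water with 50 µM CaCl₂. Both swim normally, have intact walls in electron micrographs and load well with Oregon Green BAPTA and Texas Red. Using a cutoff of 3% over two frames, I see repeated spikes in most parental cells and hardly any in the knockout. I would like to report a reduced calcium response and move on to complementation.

Your reading is sound. Silence under hypo-osmotic shock is hard to attribute to a channel when the mutant is also wall-deficient, because such backgrounds can fail to spike on their own. Both of your lines have intact walls, so that concern does not apply. The parent's spikes also show that your shock and cutoff are working.

Proceed with the normal comparison. For each imaging day, calculate the fraction of cells responding in each line, using the same time window and detection settings. Report the difference with a confidence interval, treating independent cultures as your replicates. Show representative traces, and give the event rate before the switch so that readers can judge the background. If a group of n cells contains no responders, quote an approximate 95% upper limit of 3/n.

Describe the knockout line as having a reduced cytosolic Ca²⁺ response to hypo-osmotic shock. Then restore the gene and image parent, knockout and complemented cells together under your present conditions. Recovery of spiking would tie the defect to that gene.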